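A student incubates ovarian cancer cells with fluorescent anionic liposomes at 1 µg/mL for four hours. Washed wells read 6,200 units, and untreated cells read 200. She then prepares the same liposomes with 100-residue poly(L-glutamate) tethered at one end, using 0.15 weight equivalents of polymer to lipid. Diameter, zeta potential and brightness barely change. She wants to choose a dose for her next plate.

**1. What should she expect at the original dose?**

She should expect roughly 800 units. It is natural to treat 6,200 as a minimum that targeting can only improve, but bare liposomes already bind cells, and a coating can obstruct them. Her loading is near the maximum, where the chains probably form a water-rich brush. Matching size and charge does not rule this out.

Start with association relative to bare particles of r = 0.1. For autofluorescence A and total bare signal S, the prediction is A + r(S − A) = 200 + 0.1 × 6,000 = 800.

**2. How should she find the working dose?**

Below saturation, she needs about 1/r times the dose, so she should prepare for 10 µg/mL and allow extra for a pilot.

She should plate untreated cells, bare liposomes at 1 µg/mL, and tethered-polymer liposomes at 1, 3, 10 and 20 µg/mL. After identical incubation and washing, she subtracts autofluorescence, corrects for particle brightness and divides each result by its dose. Within the linear range, the coated value divided by the bare value is her own r. She then interpolates the dose giving 6,200 total units and confirms acceptable viability and wash background. If the curve flattens below a usable signal, she should change to bare or layered particles.

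The pilot matters because the starting estimate comes from a single cell line, and extra dose may not restore the signal. Her readings also combine surface binding with uptake.

**3. Would another anionic coating need the same increase?**

It might not, because both polymer and attachment matter. Poly(L-glutamate) adsorbed over poly(L-arginine) can give about ten times bare association, perhaps by presenting many side chains together. Adsorbing it directly onto cationic liposomes is not expected to help. Even grafting can be beneficial, as with lipid-anchored hyaluronan in CD44-rich liver cancer cells. Each combination needs its own comparison with bare particles in her cells.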